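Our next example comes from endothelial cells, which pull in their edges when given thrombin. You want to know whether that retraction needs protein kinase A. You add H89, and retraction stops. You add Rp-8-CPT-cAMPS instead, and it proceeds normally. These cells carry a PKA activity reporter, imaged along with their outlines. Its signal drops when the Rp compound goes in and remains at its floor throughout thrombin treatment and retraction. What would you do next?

Remember when an Rp compound misleads us: a strong stimulus raises cAMP, which displaces the drug and reactivates PKA. Even Gi ligands can raise cAMP, as CXCL12 does in CEM T cells, partly through calcium. So when the drug works only at rest, you cut the agonist three- to fourfold before judging.

Now look at our reporter. PKA stayed off while the cells retracted. The block held, so weakening the thrombin is unnecessary. Go ahead with the familiar interpretation, and test H89's other targets, starting with Rho kinase.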